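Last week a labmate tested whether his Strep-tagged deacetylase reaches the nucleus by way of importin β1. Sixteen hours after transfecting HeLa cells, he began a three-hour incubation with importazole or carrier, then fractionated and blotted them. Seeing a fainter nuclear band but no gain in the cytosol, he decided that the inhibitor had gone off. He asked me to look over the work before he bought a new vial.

The vial may be fine. Importazole can shrink the whole pool of a transiently expressed protein that quickly, masking cytosolic accumulation. He should rerun the test beside a non-nuclear protein sharing the tag and promoter, to gauge that shrinkage. After normalising to fraction markers, he should divide the proportion of nuclear signal remaining by the proportion of cytosolic signal remaining. Values repeatedly under one, without similar nuclear loss in the control, support blocked import. Not every lab sees the shrinkage, and the proteins may respond differently, so he should check both in whole lysates.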